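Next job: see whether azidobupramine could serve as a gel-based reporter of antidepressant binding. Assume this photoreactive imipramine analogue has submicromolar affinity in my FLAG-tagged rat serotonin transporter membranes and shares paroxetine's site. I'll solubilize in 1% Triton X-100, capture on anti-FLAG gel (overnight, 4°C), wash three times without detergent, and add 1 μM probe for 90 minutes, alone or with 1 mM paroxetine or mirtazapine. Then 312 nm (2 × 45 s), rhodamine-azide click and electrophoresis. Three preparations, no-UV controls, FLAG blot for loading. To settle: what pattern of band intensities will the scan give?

I expect a clear fluorescent band at the transporter's position with probe alone, a weaker one with paroxetine, and one nearer the probe-alone intensity with mirtazapine. The no-UV lanes should be almost blank, while the FLAG blot should show similar loading throughout.

With submicromolar affinity, 1 μM probe will occupy more than half of the functional sites. Irradiation attaches a fraction of that bound probe covalently, and its alkyne then takes up the rhodamine. Without UV, the probe separates from the protein on denaturation.

Paroxetine binds with nanomolar or better affinity and is in thousandfold excess, so it should exclude essentially all probe from their shared site. Mirtazapine has very little affinity for this transporter. At 1 mM even weak binding could dim the band somewhat, but it should protect less than paroxetine.

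Could Triton unfold some transporter and expose greasy surfaces that label regardless of competitor? This protein is detergent-sensitive, so some loss of binding activity is likely, even in the cold. However, all lanes from a preparation share the same extracted material, and any damaged fraction adds a common background. Washing also removes most of the detergent that would otherwise sequester the probe. Partial unfolding would therefore narrow the contrast and leave a residual band with paroxetine, while preserving the order. Erasing the pattern would take enough loss of functional sites to bury their signal in that background, so I am surer of the order than of the size of the drop.

I'll divide fluorescence by FLAG signal, set probe alone to 100% within each preparation, and take the paroxetine-sensitive portion as the binding signal. Reproducible suppression by paroxetine, with mirtazapine largely sparing the band, would support using azidobupramine as a gel-based reporter.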